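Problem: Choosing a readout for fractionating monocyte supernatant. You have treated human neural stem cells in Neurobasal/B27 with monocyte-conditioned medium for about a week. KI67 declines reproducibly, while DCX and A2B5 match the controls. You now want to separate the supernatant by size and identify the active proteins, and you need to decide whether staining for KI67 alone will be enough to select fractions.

Possible complication: The starting material may have a differentiation activity that your culture conditions hide. Neurobasal/B27 can permit growth inhibition without any rise in lineage markers. Selecting on KI67 alone could therefore discard fractions that affect fate.

Action: Retest the unfractionated material before running the column.

1. Thaw cells below passage 10. By passages 20–30, the A2B5 response may be gone and the DCX response about a third weaker, even if neurospheres still form.
2. Plate them in KnockOut DMEM/F-12 plus 2% B27, alongside your existing medium.
3. Apply one supernatant batch at 5%, 12.5% and 25% for eight days. Pair every dose with medium incubated without monocytes, and include a known differentiation inducer.
4. Compare the treated-minus-control differences between bases over independent experiments.

Decision: If DCX or A2B5 rises, screen fractions in the responsive conditions with all three stains. If both stay flat in both bases while the inducer works, KI67 alone is reasonable. These settings rest on exploratory work with a single line, so let your own retest decide.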